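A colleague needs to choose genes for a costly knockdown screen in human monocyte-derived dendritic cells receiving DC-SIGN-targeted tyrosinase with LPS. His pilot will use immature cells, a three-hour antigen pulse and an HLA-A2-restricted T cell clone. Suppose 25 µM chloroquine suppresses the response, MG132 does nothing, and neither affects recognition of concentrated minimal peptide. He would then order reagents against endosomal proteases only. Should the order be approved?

The order should wait, because this pilot could exclude the very genes the screen needs.

The largest gap is that the pilot lacks LPS. In these cells, presentation of a DC-SIGN-targeted antigen can be insensitive to proteasome and cathepsin S inhibitors until LPS accompanies it. Antigen might be exported to the cytosol, or proteasome activity or new MHC-I might become limiting. He has to find out whether his construct shifts too.

The chloroquine result also needs support. The drug can reduce surface HLA-A2 while peptide recognition looks normal. This rests on little evidence, though at his dose and duration, and it is not known whether the reduction costs any presentation.

I would revise the pilot as follows.

1. Run every treatment with and without 100 ng/ml LPS, added with the antigen.

2. Alongside chloroquine and vehicle, test 10 µM MG132 or 0.25 µM epoxomicin, and separately 5 µM cathepsin S inhibitor. These three spare HLA-A2 over three hours. Pretreat for 30 minutes and maintain the drugs through the pulse.

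3. Stain identically treated wells for HLA-A2 and viability, and retain the concentrated peptide as a recognition control.

4. Wash, add the clone, and read CD107a/b at 45 minutes and interferon-γ at 16 hours. The early reading can be more sensitive to cathepsin S inhibition, while the later one can reveal LPS enhancement that the early one misses.

5. Wherever HLA-A2 decreases, begin by retesting with subsaturating peptide adjusted to match the antigen response.

A drug that inhibits while sparing HLA-A2, viability and peptide responses reasonably points to processing. One that lowers HLA-A2 but spares the dilute peptide response favors processing, subject to independent confirmation. One that lowers both shows only drug sensitivity and should not narrow the gene list.

He should choose targets from the LPS arm, and include proteasome-pathway genes if a properly controlled proteasome inhibitor suppresses presentation there.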